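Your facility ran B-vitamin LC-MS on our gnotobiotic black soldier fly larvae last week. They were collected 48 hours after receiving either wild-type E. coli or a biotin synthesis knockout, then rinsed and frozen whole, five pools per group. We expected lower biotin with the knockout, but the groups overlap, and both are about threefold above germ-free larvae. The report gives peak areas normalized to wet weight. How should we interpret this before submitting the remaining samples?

I would hold the remaining samples for now. The result shows that larvae given either strain contain more biotin, but it cannot tell you whether that biotin is in their tissues or was made during the experiment. Rinsing leaves the gut contents in place, so we measured the larva together with its bacteria and food.

The likeliest explanation is that the knockout brought biotin with it. It has to be grown with biotin, which rich broth supplies, and it retains some through washing. With a large inoculum and only 48 hours, that could raise both groups similarly. If the diet contains biotin, a second possibility is that colonized larvae simply eat more or the bacteria release it from the feed. Contamination with wild type is less likely, and you can check by plating from the rearing containers on biotin-free medium or by PCR across the deletion.

The most useful next submission is a small one: washed pellets of both inocula at the dose you used, sterile diet, and a few pools of dissected guts and matching carcasses. Enough biotin in the knockout pellet to cover the larval increase would support carryover, while an excess confined to guts would mean little has been absorbed.

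Before that run, ask us to confirm whether the extraction included hydrolysis, because most cellular biotin is protein-bound and a simple solvent extraction sees only the free pool. Peak areas are also sensitive to ion suppression, so request a labeled biotin internal standard and a calibration curve. Send larval counts and pool weights too, as size differences can distort the germ-free comparison. With five pools, a modest difference between strains could still be missed.

If the remaining samples were collected the same way, keep them at minus 80, as they will probably repeat this result. For a fresh experiment, use biotin-depleted cells at a much lower dose, a low-biotin diet and a later harvest with guts removed.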